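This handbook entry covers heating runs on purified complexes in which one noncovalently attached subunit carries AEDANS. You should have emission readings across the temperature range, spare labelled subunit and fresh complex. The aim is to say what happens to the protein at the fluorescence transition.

1. Compare unheated spectra of the subunit alone and assembled. This matters most, because a free subunit can emit further to the blue, making release resemble burial. That behaviour is known from limited data, so check each label. Matching spectra exclude release as the sole explanation.
2. Excite at 365 nm and plot I450/I535 against temperature, because this ratio tracks small shifts.
3. Warm the subunit by itself. A flat trace suggests that the transition needs the partner.
4. Move the label to other sites. Similar transitions argue against one local contact breaking.
5. Repeat with an equal mass of αB-crystallin. If aggregation is delayed but the step stays put, aggregation is an unlikely cause.
6. Cool heated aliquots, spin at 140,000 g for 20 minutes and run supernatant gels. Subunit left without its partner supports release, although aggregates may trap some.
7. Run calorimetry at the same heating rate to identify the accompanying melt, since irreversible transitions depend on rate.

When these agree, report probable dissociation, leaving open whether unfolding comes first.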